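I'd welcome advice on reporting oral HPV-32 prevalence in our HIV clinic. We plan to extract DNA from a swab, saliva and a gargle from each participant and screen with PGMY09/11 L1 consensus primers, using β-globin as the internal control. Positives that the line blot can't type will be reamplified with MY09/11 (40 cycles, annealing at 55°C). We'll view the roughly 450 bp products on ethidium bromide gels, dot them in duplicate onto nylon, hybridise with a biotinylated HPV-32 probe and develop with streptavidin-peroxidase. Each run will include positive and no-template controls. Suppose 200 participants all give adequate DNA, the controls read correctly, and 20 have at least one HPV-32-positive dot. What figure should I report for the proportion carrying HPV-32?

Report 10% (20/200, 95% confidence interval roughly 6-15%) only as the proportion detected by this workflow. True carriage is probably higher, possibly substantially, and these data cannot supply a correction factor.

PGMY09/11 and MY09/11 were designed mainly around genital HPV types. Primer mismatches can make HPV-32 amplify inefficiently, which matters because oral specimens often contain few viral copies. An infection must amplify with both primer sets to be counted, and the probe cannot recover one lost at screening. Three specimens per person help, but all share this bias. Your controls would not reveal it, since β-globin is abundant and an ordinary positive control says little about low-copy sensitivity. Also, because only untypeable positives reach the dot blot, you will miss HPV-32 in specimens that also contain a type recognised by the line blot.

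To estimate carriage, test all extracts, including screen-negative and already typed ones, with an HPV-32-specific PCR for a short target. Establish its detection limit with plasmid diluted in human DNA, and report the proportion of participants with any positive specimen.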